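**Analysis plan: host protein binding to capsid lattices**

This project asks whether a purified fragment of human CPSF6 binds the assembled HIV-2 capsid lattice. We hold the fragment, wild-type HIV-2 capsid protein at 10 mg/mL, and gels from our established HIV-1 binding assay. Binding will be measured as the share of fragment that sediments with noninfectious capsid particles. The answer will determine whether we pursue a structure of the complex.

The usual approach would reuse the HIV-1 buffer of NaCl and IP6 at pH 6, but that would leave no lattice to bind. HIV-2 capsid protein fails to assemble in NaCl even at 3 M with IP6, so an empty pellet could be misread as a lack of binding. We will use 1 M glutamate, which drives assembly within minutes. We will also work at pH 7.0 to obtain cones and tubes, because acidic reactions would offer the fragment mostly small spheres.

1. **Verify the conditions.** Support for the anion effect is limited, and reports from different labs conflict. We will first take glutamate and NaCl reactions through steps 2 to 4 with our own protein.
2. **Mix the reaction.** We will combine 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, all at pH 7.0, with 1 µL of water. The 52 µL of capsid protein goes in last.
3. **Follow assembly.** We will monitor absorbance at 350 nm against a buffer blank for one hour at 37 °C, extending slow reactions to several hours.
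4. **Confirm order.** We will apply 3.5 µL to a grid for 90 seconds, wash and stain with 2% uranyl acetate, and classify at least 50 particles from several areas. Preparations dominated by aggregates will be rejected.
5. **Add the fragment.** Glutamate and IP6 concentrations will be held constant during binding. A control without capsid will reveal whether the fragment sediments alone.
6. **Separate the fractions.** After sampling the total, we will centrifuge at 16,000 × g for ten minutes at room temperature and wash with complete assembly buffer.
7. **Quantify binding.** Total, supernatant and pellet will be loaded equivalently on a gel. The bound fraction equals the fragment's pellet signal, minus its control pellet signal, divided by its total signal.

A negative result will count only if ordered capsid particles were present and pelleted, and it will apply only to this high-salt buffer.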